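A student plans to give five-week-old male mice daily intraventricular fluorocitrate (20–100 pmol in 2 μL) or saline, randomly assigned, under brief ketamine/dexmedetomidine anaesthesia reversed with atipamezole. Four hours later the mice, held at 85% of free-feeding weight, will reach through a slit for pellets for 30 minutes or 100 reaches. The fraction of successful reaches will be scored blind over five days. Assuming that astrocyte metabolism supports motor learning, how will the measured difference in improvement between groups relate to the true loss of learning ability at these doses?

The difference in improvement should be a reasonable estimate of the learning impairment at these doses, with no large inflation expected. Saline mice should become more accurate over the five days, and, if the assumption holds and the dose is sufficient, treated mice should improve less.

A metabolic inhibitor could in principle make mice sluggish, so that they practise less and only seem to learn poorly. For that to explain the result, they would have to make substantially fewer reaches. This is unlikely here. A dose of 20–100 pmol is roughly a tenth to a fiftieth of the nanomole commonly injected directly into brain tissue to suppress glial metabolism locally, and it is further diluted in cerebrospinal fluid. The mice are also hungry, and 100 reaches in 30 minutes requires only about one attempt every 18 seconds. A mildly slower mouse can still get similar practice, while the cap stops eager controls from getting much more. Because the score is successes divided by attempts, slower reaching does not itself lower it, and the attempt counts will show how much each group practised.

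Both groups share the injections, food restriction and anaesthesia, with four hours to recover, and randomisation and blind scoring protect the comparison. The student should compare the learning curves with the mouse as the unit, and report the difference in improvement at each dose with its confidence interval.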